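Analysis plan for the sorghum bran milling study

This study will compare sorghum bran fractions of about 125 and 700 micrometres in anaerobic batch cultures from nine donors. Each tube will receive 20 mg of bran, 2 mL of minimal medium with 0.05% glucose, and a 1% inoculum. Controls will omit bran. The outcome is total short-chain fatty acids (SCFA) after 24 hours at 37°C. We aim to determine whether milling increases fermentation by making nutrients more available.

The bran contrast alone cannot establish nutrient availability as the cause. Non-nutritive solids can produce a modest SCFA increase that is larger for finer particles and persists at 24 hours in 5% glucose. Because laboratories report conflicting findings, we will estimate this effect in our own cultures.

Each donor's community will also receive washed glass beads of both diameters at 0, 25, 100 and 500 mg. All tubes in this series will contain fermentable carbon, since carbon starvation would obscure a physical response. We will use 5% glucose and, separately, a concentration approximating the bran's SCFA yield.

Within each medium, we will fit SCFA ~ bead size + bead mass + (1 | donor). Bead and bran size contrasts will be compared at similar surface area, calculated as 6 × mass / (density × diameter). Any remainder will be reported as an approximate nutrient contribution.

Sterile and inoculated pH readings and a second bead material will screen for alkali leaching. These checks and both matching procedures are precautions that have not been validated.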